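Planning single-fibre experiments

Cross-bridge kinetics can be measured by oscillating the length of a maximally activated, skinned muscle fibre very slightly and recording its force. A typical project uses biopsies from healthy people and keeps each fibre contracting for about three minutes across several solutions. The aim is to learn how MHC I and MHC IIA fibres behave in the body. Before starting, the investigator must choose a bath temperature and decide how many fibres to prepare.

The customary choice is to cool the bath or heavily oversample fast fibres, but their reputation for failing when warm appears protocol-dependent. Cooling can even reverse a solution's effect on kinetics.

Instead, fix both ends with glutaraldehyde, activate once at 15°C, relax, and test at 37°C with oscillations of 0.05% of fibre length. Expect to exclude roughly one fibre in twenty of either type. For n usable fibres of a type, test n/0.95, or conservatively n/0.88.

Experience is limited, so monitor your own losses. These allowances do not cover large length changes, longer activations, MHC IIX fibres or diseased muscle.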